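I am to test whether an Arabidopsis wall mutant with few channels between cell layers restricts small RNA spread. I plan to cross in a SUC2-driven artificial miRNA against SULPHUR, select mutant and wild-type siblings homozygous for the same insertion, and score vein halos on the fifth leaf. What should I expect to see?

The obvious worry is unequal transgene dose, but the siblings will match in insertion and copy number.

What bothers me more is scoring an endpoint that might be reached two ways, because the surviving way can disguise the damaged one. Impaired mice can cling to a cage lid for a normal time, probably by recruiting their tails and hind paws.

My RNA can enter the phloem through primary plasmodesmata and unload in young leaves, probably compensating for scarce secondary channels. So I expect clear, perhaps narrower, halos that would tempt me to underrate the defect.

I'll use the epidermal ATML1 promoter, which forces the RNA across secondary plasmodesmata before anything visibly bleaches. I'll measure the chlorotic fraction of each rosette, looking for partial regreening with epidermal silencing preserved. If the mutant has less miRNA, I'll still pursue it provided its mesophyll/epidermis ratio is lower than the parent's.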